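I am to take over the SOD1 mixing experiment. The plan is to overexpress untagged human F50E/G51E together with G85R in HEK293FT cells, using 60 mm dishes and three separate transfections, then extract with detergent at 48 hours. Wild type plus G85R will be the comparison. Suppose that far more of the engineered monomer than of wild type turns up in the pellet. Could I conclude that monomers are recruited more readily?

That comparison assumes that both partners would stay dissolved if left to themselves, although one has had a binding surface disrupted. Whenever a modification can produce the measured outcome directly, a larger signal may say nothing about the supposed inducer. I could be crediting G85R with a difference that would be there in its absence.

And that difference is known to exist. Expressed alone for 48 hours in this line, wild type barely sediments, whereas F50E/G51E resembles the ALS mutant A4V. Perhaps it misses the stability of the dimer, though I can't exclude the substitutions or the detergent. Its nearly native structure when purified would not have warned me. Nor would the even glow of its fluorescent fusions, because a protein can be insoluble without forming inclusions.

So the proposed result could not establish recruitment. I will add dishes of monomer alone, wild type alone and A4V alone, matched for expression and extraction, and score everything as pellet divided by supernatant. I will harvest at 24 hours as well as 48, since G85R's effect on the monomer changes with time. A shift will show only that they influence each other. Before claiming association, I will require fluorescent monomer to remain in mutant inclusions after 30 minutes in 0.1% saponin, with the tags either way round.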